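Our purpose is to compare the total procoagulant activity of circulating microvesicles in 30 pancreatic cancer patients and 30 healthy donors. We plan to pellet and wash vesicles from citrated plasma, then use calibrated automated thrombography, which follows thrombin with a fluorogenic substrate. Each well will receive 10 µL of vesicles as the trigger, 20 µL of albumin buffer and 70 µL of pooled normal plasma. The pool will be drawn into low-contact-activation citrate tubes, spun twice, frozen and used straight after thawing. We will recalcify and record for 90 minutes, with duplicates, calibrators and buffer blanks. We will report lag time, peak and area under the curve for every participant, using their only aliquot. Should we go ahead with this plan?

The vesicles are the only trigger in these wells, so what happens after calcium goes in? Their tissue factor binds factor VIIa and starts making Xa, while their phosphatidylserine provides a surface for the clotting complexes. But the pooled plasma is reacting too. Its tissue factor pathway inhibitor, TFPI, binds the new Xa and then shuts down the tissue factor complex, while antithrombin removes stray Xa and thrombin. A burst occurs only if activation outruns that inhibition.

Will it here? Circulating vesicles carry very little tissue factor, especially in healthy people, and they are diluted at least tenfold in the well. TFPI is present at around nanomolar levels, against a trigger that is probably well below picomolar. Many samples could therefore stay under the threshold. Recording for 90 minutes helps with a slow start, but cannot restart a trigger that has been extinguished. A flat trace has no lag time, and its zero peak and area would hide real differences between participants.

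Could contact activation swamp the signal instead? The special tubes and prompt use after thawing limit it, and the blanks would reveal it. In fact, such a quiet pool removes the background activation that might otherwise carry weak samples into a burst. Could residual platelets contribute membranes? Spinning twice before freezing keeps that small, and every well shares the same pool. Substrate depletion and optical differences are handled by the calibrators.

So I would not commit the only aliquots yet. I think there is a substantial risk of flat or erratic curves, particularly among healthy donors, although the unknown vesicle concentration keeps me from being sure. I would first run this exact mixture on spare healthy-donor vesicles and blanks, with and without a TFPI-blocking antibody. If blockade is needed to give reproducible curves clearly separated from the blanks, I would use it for all sixty participants and describe the result as procoagulant activity with TFPI neutralized.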